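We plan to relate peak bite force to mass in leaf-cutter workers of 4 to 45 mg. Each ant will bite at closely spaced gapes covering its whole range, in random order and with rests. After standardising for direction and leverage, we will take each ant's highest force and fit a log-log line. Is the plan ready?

Comparing maxima across unlike subjects often involves a model with some property held equal, and if that equality is false, other estimates shift to compensate. In protein NMR, wrongly giving free and bound molecules the same signal decay rate makes binding look too weak. For ants, the optimal gape may change with size, so correcting everyone with one curve can push the exponent in the wrong direction.

For that to happen, however, an optimum must be assumed. Here every ant is measured through its own peak, wherever that lies, and no curve enters the calculation.

The plan is ready. Take each individual's highest standardised force, apply no angle correction, and report the fitted slope with its confidence interval.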